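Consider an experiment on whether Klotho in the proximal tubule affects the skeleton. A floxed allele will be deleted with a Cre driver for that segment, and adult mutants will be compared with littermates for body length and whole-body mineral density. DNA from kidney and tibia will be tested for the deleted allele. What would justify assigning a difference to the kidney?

Body length depends on vertebrae, and whole-body density is total mineral divided by projected bone area, spine included. Deformed vertebrae could therefore shift both, while tibial PCR reports only on tibia. Bones can disagree: γGT-Cre with floxed Fgfr1 gives negative long bone, a thinly supported spinal excision signal, and frequent unexplained tail and vertebral malformations. Other crosses need their own check. So test spine separately in several Cre-positive flox/+ mice against Cre-negative controls, inspect tails and radiograph the cohort. If spines are positive or malformed, regard both measurements as potentially confounded and withhold the renal attribution.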